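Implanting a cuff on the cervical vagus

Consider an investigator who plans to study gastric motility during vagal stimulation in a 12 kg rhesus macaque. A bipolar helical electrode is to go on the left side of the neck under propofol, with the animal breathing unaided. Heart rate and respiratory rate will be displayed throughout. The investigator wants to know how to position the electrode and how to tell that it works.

What appears to be one nerve here may be two. The sympathetic trunk generally runs beside the left vagus of the rhesus macaque and sometimes joins it, so a cuff applied straight away can stimulate both.

Separation therefore comes first. Expose about 3 cm of vagus and follow the trunk throughout, suspecting a union wherever it cannot be followed. Dissect a distinct trunk away with the epineurium intact. Open the shared sheath, delicately, only when the nerves are united, because doing so endangers the fascicles. Fit a 2 mm cuff with the trunk clear of each turn.

Next, apply 30-second biphasic trains (30 Hz, 100 µs per phase), pausing at least 30 seconds between them and increasing the current within 0.2–2 mA. Breathing is the better indicator of engagement: above roughly 1 mA it slows to about half after some 15 seconds, while heart rate scarcely changes.

An unchanged pulse is no proof of exclusion, since sympathetic and vagal effects can mask each other. Acceleration has been tentatively linked to enclosed sympathetic tissue. When it occurs, inspect the cuff, reseat it and test again before suturing.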